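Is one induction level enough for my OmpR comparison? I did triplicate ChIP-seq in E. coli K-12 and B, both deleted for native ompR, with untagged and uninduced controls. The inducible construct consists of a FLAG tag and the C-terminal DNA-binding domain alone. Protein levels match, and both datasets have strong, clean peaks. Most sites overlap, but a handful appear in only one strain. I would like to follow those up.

Yes, go ahead with the data you have.

Matched protein can mislead when a regulator's binding depends on phosphorylation. The modified fraction may differ around fivefold between strains and mask sites on either side. That situation calls for low and high induction in every strain, Phos-tag measurements, and separate comparisons of promoter and non-promoter enrichment instead of peak tallies.

Your construct, however, lacks the receiver domain, which holds the phosphorylated aspartate. Differences in phosphotransfer cannot act on it, so they give you no reason to add a dose.

Call both datasets with the same criteria, say enrichment over four and an irreproducible discovery rate below 0.05. Inspect each unmatched site at a looser enrichment cutoff to catch near misses, then align the regions to find deletions or promoter changes. Describe the results as binding by the isolated domain, and consult mutant expression data before claiming regulation.

Experience with these comparisons is mixed across labs, so check yours by plotting the strains' enrichments against each other. Shared sites should lie near the diagonal.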